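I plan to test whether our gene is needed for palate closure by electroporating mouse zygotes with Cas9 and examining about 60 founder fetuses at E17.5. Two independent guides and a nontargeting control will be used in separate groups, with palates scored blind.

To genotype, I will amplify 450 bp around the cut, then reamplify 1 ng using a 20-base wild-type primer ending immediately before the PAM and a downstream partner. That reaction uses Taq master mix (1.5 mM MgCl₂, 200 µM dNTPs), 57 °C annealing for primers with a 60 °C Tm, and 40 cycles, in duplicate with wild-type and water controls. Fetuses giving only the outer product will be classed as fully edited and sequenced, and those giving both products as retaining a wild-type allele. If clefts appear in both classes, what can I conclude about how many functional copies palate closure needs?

Cas9 cuts about three bases before the PAM, so most small indels will disturb only the last few bases of your wild-type primer. It can still anneal at 57 °C, leaving you to rely on Taq refusing a mismatched end. Taq extends such ends slowly, but each time it does, it makes a copy carrying the primer's wild-type sequence, which then amplifies normally.

Now consider how much template you are giving it. One nanogram of a 450 bp product is about two billion molecules, enough for a matched template to give a band in roughly ten cycles. Even a thousandfold penalty for mismatching adds only about ten more, and you are running forty. I would therefore expect many fully edited fetuses to give both products, although results differ between labs on how readily small-indel alleles amplify in ordinary master mix. The wild-type control should be positive anyway, water has no template to misprime on, and duplicates will repeat the error. Since you sequence only the other class, you would never see the mistake, and clefts in true nulls could look like evidence that one copy is insufficient.

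Suppose the band does come from a real wild-type allele. Founders are often mosaic, so a fetus with mostly null palatal cells and a few unedited ones would look the same as a uniform heterozygote. A little maternal blood could also supply that band. In the other direction, a fully edited fetus may carry an in-frame allele that still works.

Your two guides, nontargeting group and blind scoring deal well with off-target effects, electroporation damage and observer bias. An excess of clefts with both guides would thus support a requirement for the gene. But I am confident that clefts in both classes would tell you nothing reliable about copy number.

Drop the second PCR and deep-sequence the outer product from every fetus, then relate clefting to the proportions of frameshift, in-frame and wild-type reads. Treat apparently single-allele samples cautiously, because a large deletion can remove a primer site and go unseen. Reserve any claim about one copy versus two for bred heterozygotes carrying a verified null allele, where every cell has the same genotype.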